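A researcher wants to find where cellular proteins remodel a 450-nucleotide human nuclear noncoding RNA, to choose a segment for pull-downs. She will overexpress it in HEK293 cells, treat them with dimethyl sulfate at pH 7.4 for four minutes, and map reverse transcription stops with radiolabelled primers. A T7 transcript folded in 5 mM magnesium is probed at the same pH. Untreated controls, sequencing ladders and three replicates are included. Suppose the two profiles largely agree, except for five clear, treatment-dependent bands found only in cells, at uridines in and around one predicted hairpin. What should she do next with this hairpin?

Start with what makes a band. Dimethyl sulfate stops reverse transcriptase mainly by methylating adenine N1 and cytosine N3. Uridine N3 is protonated at pH 7.4 and reacts poorly, so simply opening a hairpin should expose its adenines and cytosines first. Five clear uridine bands, with little else changing, are not the usual signature of remodelling.

Next consider the assignment. The enzyme halts one nucleotide before a methylated base, so bands run one position away from the corresponding ladder band. Overlooking this could turn adenines or cytosines into apparent uridines, but it would also misassign bands throughout both profiles, making it a weak explanation for one cluster. Ordinary degradation and structural pausing are also unlikely, since both should appear in untreated lanes.

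Then compare the histories of the two RNAs. The T7 transcript contains four ordinary nucleotides, whereas the cellular molecule has passed through a nucleus containing modification enzymes. The samples may therefore differ covalently as well as in bound protein. Pseudouridine, for example, reads as uridine in a ladder and normally causes no stop, but has different ring chemistry and could respond differently to methylation, though results are mixed on whether it gives stops after dimethyl sulfate. That particular identity is speculative, yet a modification would travel with the RNA and could explain local, treatment-dependent bands without any protein remaining bound. A synthetic bait would lack it.

A protein could still be responsible, by holding uridines in an environment that favours deprotonation. These alternatives separate cleanly, because extraction removes proteins and preserves covalent marks.

She should therefore extract RNA from untreated overexpressing cells, deproteinise it, refold it in the same magnesium buffer, and probe it beside the T7 transcript and the in-cell sample. Persistent bands would point to the RNA itself, probably a modification. Their disappearance would implicate the cellular environment and justify using the hairpin as bait. The present evidence is quite likely insufficient to distinguish these outcomes, so pull-downs should wait for that gel.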